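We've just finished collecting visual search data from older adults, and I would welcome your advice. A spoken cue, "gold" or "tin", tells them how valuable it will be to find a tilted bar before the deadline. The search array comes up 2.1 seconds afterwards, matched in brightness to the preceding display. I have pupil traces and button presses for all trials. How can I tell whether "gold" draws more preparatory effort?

Most people would subtract a pre-cue baseline from mean pupil size late in the wait, but that can make a real reward effect look absent. Preparation appears to surge shortly before the array, too late for a lagging pupil to gain much size.

Its growth rate changes earlier, so use that. Take each adult's cleaned gold and tin averages from 0.7 seconds before the array until 0.3 seconds after it, run a linear regression on time, and compare the time coefficients within people. A larger gold coefficient suggests extra effort. Evidence for those exact cutoffs is sparse, so nudge them and check that the sign persists.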